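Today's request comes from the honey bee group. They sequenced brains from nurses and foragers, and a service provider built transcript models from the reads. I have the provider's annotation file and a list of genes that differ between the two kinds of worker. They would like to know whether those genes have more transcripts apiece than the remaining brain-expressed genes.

Normally I would average each set, but that undercounts if the provider's software stopped keeping transcripts at some maximum. Ensembl's salmon annotation (release 112) seems to do so at ten. I will therefore tally the whole bee file first. If the tallies end sharply, especially with a heap at the final value, that value means "at least this many". I will report each set's share there separately, drop those genes from both means, and label the means as covering lower counts only. If the tallies dwindle gradually, everything stays in.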